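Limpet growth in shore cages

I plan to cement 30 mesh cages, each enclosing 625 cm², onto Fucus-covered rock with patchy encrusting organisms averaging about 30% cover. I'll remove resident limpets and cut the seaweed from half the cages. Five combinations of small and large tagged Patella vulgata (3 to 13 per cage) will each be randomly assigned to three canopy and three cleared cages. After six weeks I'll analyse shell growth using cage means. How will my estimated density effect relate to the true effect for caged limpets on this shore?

Patchy encrusting cover means that cages will differ in grazeable area, so the same number of limpets will be more crowded in some than others. However, you are assigning treatments at random, so cover has no systematic link to density. Chance imbalance is possible, but each combination has six cages across the canopy treatments, and your roughly fourfold range in numbers is much larger than the likely differences in average free rock. Recording initial cover as a covariate should recover some precision.

Your combinations also vary in size composition, and small limpets generally grow faster. A mean pooled across sizes could therefore shift without any competition, so calculate cage means separately for each size class. Cage effects on shade and flow are not a bias here, because caged limpets are your stated target.

Your estimate should be centred on the true six-week effect of stocking density for caged limpets on this shore, with no reason to expect systematic exaggeration or reversal. Cage means are the right unit. Expect fairly wide intervals, because six-week shell increments are small, and particularly for the density by canopy interaction, which rests on three cages per group.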